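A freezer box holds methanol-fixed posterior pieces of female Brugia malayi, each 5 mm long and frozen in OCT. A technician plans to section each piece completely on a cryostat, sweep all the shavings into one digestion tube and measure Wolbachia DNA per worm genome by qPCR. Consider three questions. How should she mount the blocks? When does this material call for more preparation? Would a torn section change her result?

**How should she mount them?** She should mount the original blocks directly and collect every shaving.

**When is more needed?** Extra preparation pays when intact longitudinal sections must reach a slide. Bench experience, without counted yields, shows that re-embedding these worms onto flattened OCT makes such sections easier to get.

**Would tearing matter?** No, because the whole piece ends up digested in one tube. Neither a tilted worm nor poorly supported tissue changes the ratio of the two genomes. She should cut the blocks as they are and run the qPCR.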